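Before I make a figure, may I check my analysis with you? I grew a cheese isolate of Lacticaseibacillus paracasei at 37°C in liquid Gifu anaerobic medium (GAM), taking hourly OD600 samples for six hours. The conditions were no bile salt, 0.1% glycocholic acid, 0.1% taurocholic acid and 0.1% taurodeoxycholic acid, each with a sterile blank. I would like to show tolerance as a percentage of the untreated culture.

Go ahead and plot 100 × treated OD600 / untreated OD600 at each hour, after subtracting the matching blanks. Serial sampling in GAM can fail when it contains 0.1% glycodeoxycholic acid, which can slowly turn cultures solid and is therefore used at 0.05%. Your panel does not include that salt. Taurodeoxycholic acid has the same deoxycholate core but remains suitable at 0.1%, like your other two, so you have no reason to lower the doses or repeat the experiment. Label the axis as relative turbidity.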